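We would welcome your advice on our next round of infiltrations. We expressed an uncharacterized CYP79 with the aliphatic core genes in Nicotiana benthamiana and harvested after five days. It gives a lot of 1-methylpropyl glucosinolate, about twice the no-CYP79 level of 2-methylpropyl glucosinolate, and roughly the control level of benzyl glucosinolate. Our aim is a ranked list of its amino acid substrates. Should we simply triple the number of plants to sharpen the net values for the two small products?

Spend those plants on extra controls first. Net values assume that host background survives alongside your enzyme, yet an active CYP79 can wipe it out. You could be underestimating the leucine product by half and discarding a real phenylalanine product, however many plants you use.

1. Keep the no-CYP79 treatment. Add CYP79D2 to test the benzyl background and CYP79A2 to test the 2-methylpropyl background, matching downstream genes and each strain's dose. Few observations support suppression, so see whether it happens in your leaves.

2. Show every product unsubtracted, next to these controls and the detection limits. Neither added enzyme is a blank to deduct, as yours may suppress less.

3. Quote your enzyme's share as running from max(0, M − B) to M, with M its mean and B the no-CYP79 mean. This leaves out sampling error and presumes that host output does not rise.

4. Count a significant excess over B as support. Benzyl remains undecided, although its persistence when a comparably active CYP79D2 clears it would suggest weak activity. Follow up with a microsomal oxime assay on phenylalanine alone.

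5. Repeat with the aromatic core genes before ranking, since switching sets can shift yields severalfold and reorder products. Your list will describe what the enzyme accepts in this host, which may differ from its native role.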